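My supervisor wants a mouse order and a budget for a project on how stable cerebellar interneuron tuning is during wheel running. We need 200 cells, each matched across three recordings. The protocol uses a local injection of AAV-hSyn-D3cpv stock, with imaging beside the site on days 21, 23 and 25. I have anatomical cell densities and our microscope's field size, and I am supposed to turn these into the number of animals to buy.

My yield depends on the cells surviving, and by day 21 they may be dead. Extra mice will not fix that. These interneurons are bright by days 3–4 but may stay usable only until about day 6, or day 12 with mannitol.

I will budget for mannitol and a cautious day-10 finish. The latest start is 10 − (3 − 1) × 2 = day 6, with training moved before injection. Since the evidence is slim, I will pilot that schedule, check for blebbing, and divide 200 by the healthy matched cells per mouse.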